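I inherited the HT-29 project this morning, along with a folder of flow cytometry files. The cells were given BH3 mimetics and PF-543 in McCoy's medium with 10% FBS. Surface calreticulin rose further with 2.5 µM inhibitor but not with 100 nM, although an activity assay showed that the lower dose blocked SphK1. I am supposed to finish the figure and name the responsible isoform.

I'm tempted to write SphK2, but blocking synthesis doesn't mean these cells lacked sphingosine-1-phosphate (S1P). Their FBS supplied it, which the activity assay cannot address. I can't name an isoform yet.

I'll rinse and repeat the titration in 5% delipidated FBS beside ordinary FBS, keeping the mimetics submaximal. For each serum, I'll divide the combination signal by the mimetics-only signal. If 100 nM now enhances calreticulin, blocking SphK1 looks sufficient in that medium. Delipidation removes other lipids too, and S1P's role is unproven, so I'll include an S1P add-back.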